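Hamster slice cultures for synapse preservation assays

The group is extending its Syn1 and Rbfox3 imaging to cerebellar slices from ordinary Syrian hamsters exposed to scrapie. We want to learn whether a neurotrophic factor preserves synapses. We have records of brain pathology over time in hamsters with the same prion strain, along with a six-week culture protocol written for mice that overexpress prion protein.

1. Take your provisional endpoint from when cerebellar neurons are lost in the matching hamsters. Wild-type slices can degenerate as slowly as the animal, so six weeks may precede any damage.
2. Pilot infected and mock slices to that date and beyond, checking culture survival. Loss can trail peak prion load by months.
3. Compare treatments only once untreated infected slices fall below age-matched mocks, because protection requires damage to prevent.
4. Let the pilot decide. Days 140–168 suit CD1 mice with RML, but those dates do not transfer, and slices sometimes lag behind the animal.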